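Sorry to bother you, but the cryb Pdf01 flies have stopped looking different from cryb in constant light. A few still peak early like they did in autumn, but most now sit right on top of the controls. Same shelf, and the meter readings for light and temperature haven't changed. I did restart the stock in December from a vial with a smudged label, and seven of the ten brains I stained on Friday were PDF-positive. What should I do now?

Your stock is almost certainly mixed or wrong. Pdf01 homozygotes make no detectable PDF, so those seven flies carry a wild-type allele, and the few early peakers are probably the remaining true doubles.

Replace it from a backup predating December, or ask the source lab. Before using the replacement, sequence across both mutations and stain about ten brains alongside cryb controls.

If there is no clean copy, cross ten or so single males to a third-chromosome balancer stock and establish lines from one balanced son each. Both genes are on the third, so keep only lines that sequence as Pdf01 and cryb. Don't select on behaviour alone.

Set aside the data collected since December, and check any crosses made from that stock. Your autumn results should stand.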